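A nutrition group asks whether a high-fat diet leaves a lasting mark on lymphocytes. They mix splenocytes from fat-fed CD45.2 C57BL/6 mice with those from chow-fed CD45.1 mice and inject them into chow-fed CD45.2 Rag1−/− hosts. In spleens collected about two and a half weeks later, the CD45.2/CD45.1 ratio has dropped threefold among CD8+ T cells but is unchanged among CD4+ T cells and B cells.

Even when both donors are untreated and wild type, CD45.1 CD8+ T cells can outnumber their CD45.2 partners two- to tenfold in such hosts.

**1. Do the unchanged lineages show that diet caused the drop?**

They do not. The congenic bias also leaves CD4+ and B cells even, so both explanations predict this pattern. Diet is confounded with donor background.

**2. How can the group isolate the effect of diet?**

Each experiment needs additional recipients given chow-fed CD45.2 littermate cells plus the same CD45.1 competitors, with hosts, sex, dose and timing held constant. Within each lineage, divide every recipient's final CD45.2/CD45.1 ratio by the injected ratio and take log2. Subtract the chow mean from the high-fat mean and give a confidence interval, using experiment as a block. This estimates the dietary effect, provided it multiplies with the background effect.

**3. Could they simply subtract a typical bias?**

They could not, because its size varies widely and has been little studied. Depending on their own baseline, a threefold drop could reflect harm, no effect or a hidden benefit.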